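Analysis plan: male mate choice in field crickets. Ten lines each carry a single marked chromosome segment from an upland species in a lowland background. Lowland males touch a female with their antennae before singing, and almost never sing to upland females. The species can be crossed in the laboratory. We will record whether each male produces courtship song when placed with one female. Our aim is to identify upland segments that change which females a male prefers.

Half of each line's males will meet lowland females and half F1 hybrid females, because one segment could shift preference without overcoming rejection of pure upland females. A pilot must first confirm that F1 females carry the upland cue and are courted sometimes, though clearly less. Within each line, we will subtract the fraction courting lowland females from the fraction courting F1 females, seeking positive differences by Fisher's exact test with Holm correction. The other lines will be our reference, since carriers may court less overall than segment-free males.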